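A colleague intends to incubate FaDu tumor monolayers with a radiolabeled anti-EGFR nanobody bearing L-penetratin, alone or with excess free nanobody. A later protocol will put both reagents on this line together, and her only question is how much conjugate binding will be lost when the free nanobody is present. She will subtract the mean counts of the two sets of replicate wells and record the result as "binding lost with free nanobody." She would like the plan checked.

The calculation fits her question. Total minus blocked binding is, by definition, the amount of binding lost when the free nanobody is added.

Trouble arises with this conjugate when that difference is taken to mean binding to EGFR. Free nanobody also removes part of its binding to HEK293 monolayers that nominally lack the receptor, so a claim about the site would need verified receptor-free cells, tested with and without the competitor. She makes no such claim. Conjugate displaced from any site on FaDu cells is missing from those cells in her later protocol, and all of it belongs in her answer. Deducting a drop measured on a second line could only move her away from the quantity she wants.

She should use the concentrations, temperature and incubation time of the later protocol, handle both sets of wells alike, and give the difference with its replicate uncertainty. For a percentage, she can use 100 × (total − blocked) / total. Her wording is accurate, and the plan can go ahead as written.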